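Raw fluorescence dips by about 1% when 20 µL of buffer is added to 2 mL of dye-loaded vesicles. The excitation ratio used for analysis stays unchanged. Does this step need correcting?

No correction is needed. Adding 20 µL to 2 mL dilutes the dye by about 1%, which matches your dip. Both excitation signals fall by the same fraction, so the dilution cancels in the ratio, and you can carry on with your analysis as it is.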